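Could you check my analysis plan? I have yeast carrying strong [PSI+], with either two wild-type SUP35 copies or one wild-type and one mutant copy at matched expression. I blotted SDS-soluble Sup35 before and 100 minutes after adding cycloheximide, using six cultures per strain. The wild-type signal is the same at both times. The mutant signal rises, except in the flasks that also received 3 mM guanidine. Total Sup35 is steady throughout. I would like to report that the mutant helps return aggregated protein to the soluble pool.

A hasty correction for monomer capture would overstate your effect. That concern arises in slowly fragmented variants, such as weak [PSI+], where aggregates drain the soluble pool after translation stops and a flat mutant signal can hide release. Your wild-type signal holds steady, so there is no decline to allow for, and the rise can be read directly. Divide soluble after by soluble before for each culture. Confirm statistically that the mutant exceeds wild type and that guanidine, which inhibits Hsp104, lowers its ratio. Then report enhanced resolubilization as planned.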